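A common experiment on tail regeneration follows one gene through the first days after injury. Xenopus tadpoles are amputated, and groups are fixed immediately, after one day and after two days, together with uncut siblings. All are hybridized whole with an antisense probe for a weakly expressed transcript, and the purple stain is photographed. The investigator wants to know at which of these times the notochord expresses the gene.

A quick run is liable to report that the gene switches on at amputation and off a day later, even if it was expressed throughout. Reagents penetrate the notochord poorly. The blade gives them a way in, and wound epithelium closes it within a day. Treating all groups alike leaves this difference in place, and stopping the color reaction when fresh stumps look good can leave healed and uncut notochords blank.

The conditions must therefore be set on the healed tails.

1. Run a pilot on healed tails to choose the proteinase K concentration and temperature, starting from 10 µg/mL at room temperature. Look for notochord staining with the wound epithelium and blastema preserved.
2. Digest the one-day and two-day samples for 15 minutes.
3. Allow 10 minutes for every wash in PBS with 0.2% Tween.
4. Develop in BM Purple with levamisole for about 24 hours, stopping sooner if matched sense controls darken. A notochord that is blank after a few hours has not yet given an answer.
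5. Stain fresh stumps by the ordinary protocol as positive controls. Put a few through the longer one too, although they may saturate.
6. Fix some intact tadpoles and only then cut their tails. Antisense-specific stain in these opened notochords shows transcript that preceded injury. Sense probes cannot test access, because they report only background and trapping.
7. Confirm any apparent gain or loss by hybridizing on sections or examining a reporter line. Slicing a finished whole mount will not reveal transcript that the probe never reached.

The timings rest on limited, qualitative experience with weak transcripts, and the contribution of each change is unknown, so check them in your pilot. An abundant transcript may need less development. The longer treatment can restore detection without making access equal, so depth of color should not be read as transcript abundance across the series.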